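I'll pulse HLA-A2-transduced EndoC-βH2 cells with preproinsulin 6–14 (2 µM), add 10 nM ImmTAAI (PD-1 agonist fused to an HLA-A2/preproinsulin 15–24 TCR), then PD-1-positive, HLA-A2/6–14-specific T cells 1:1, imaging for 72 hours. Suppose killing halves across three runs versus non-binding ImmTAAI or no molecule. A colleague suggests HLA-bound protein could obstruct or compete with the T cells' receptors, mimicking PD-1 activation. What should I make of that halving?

The halving is best read as inhibition of the T cells by a PD-1 agonist anchored to the target cell. Competition for HLA is an unlikely explanation in this design.

For competition to work, the ImmTAAI and the T cells would need to bind the same complexes. Each HLA-A2 molecule holds one peptide, however. The ImmTAAI binds those carrying 15–24, supplied by the cells' own preproinsulin, while the T cells recognise those carrying 6–14. Even full occupancy of the first set leaves the second free.

Obstruction by crowding would require the protein to cover much of the contact surface. A single naturally processed peptide typically occupies roughly tens to hundreds of HLA molecules per cell, a tiny share of the total, and a 2 µM pulse should load many more with 6–14. So few bound molecules could hardly screen that much antigen, especially as T cells need only a handful of complexes to trigger killing. They can still deliver an inhibitory signal by engaging PD-1 within the contact.

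The non-binding ImmTAAI shows that the same agonist free in solution at 10 nM is insufficient, so the effect depends on attachment to the target. I would report that targeted ImmTAAI reduced killing by about 50% over 72 hours across three runs, consistent with local PD-1 activation, and that it protects against T cells recognising a different epitope from the one it binds.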